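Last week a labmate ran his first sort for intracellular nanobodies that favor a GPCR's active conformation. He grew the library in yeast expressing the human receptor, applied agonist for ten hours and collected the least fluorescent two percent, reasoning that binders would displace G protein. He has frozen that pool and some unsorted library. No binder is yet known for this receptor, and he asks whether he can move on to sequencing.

He should first sort the remaining library, saving both tails separately. Displacing G protein is only one effect of such a binder. It may also act as a chaperone, putting more receptor on the surface, so stimulated cells can become two to over ten times brighter with no change at rest. Some pairs behave that way and others inhibit, and too few have been examined to predict his. He should counter-sort the bright pool without agonist for normal baseline, then retest clones from both pools against an irrelevant nanobody to learn which direction applies.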